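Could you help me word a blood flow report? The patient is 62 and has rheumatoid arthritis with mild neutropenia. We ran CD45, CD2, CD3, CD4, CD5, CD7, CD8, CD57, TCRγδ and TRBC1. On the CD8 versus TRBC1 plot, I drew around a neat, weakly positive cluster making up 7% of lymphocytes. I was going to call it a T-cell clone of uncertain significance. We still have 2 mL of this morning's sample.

Hold that label, because it requires demonstrated restriction. TRBC1 used alone often produces false dim clusters, even in people without malignancy, and yours looks neat partly because you drew around it on that axis.

1. Restain the remaining blood with TRBC1 and TRBC2 in one tube.
2. Remove γδ cells and define the suspect population by other markers, perhaps CD8, CD57 and reduced CD5. Acquire at least 200 events there.
3. Plot the isoforms against each other, confirming that background T cells split cleanly.
4. Divide TRBC2-positive by TRBC1-positive events. Polytypic CD8 cells give roughly 1.8, while values below 0.18 or above 5.7 indicate restriction. Verify these cutoffs on your own controls.
5. If surface CD3 or TRBC remains weak or absent, repeat with cytoplasmic staining. Absence of both isoforms is aberrant loss.

Until then, write: "A TRBC1-dim subset comprises 7% of lymphocytes. This may be a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 staining is recommended."

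A clone remains possible with her history, so request Vβ analysis or TCR gene rearrangement testing if TRBC2 is unavailable.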